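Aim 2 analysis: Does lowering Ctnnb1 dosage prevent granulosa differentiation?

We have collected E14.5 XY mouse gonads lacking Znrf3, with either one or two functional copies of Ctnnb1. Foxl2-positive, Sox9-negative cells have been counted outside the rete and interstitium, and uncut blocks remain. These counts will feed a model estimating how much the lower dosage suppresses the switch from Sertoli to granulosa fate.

Before fitting anything, we will recount with Pax8 alongside Foxl2, Sox9 and Nr5a1, separating out every Foxl2 cell whose Pax8 exceeds negative-control background. Mesonephric tubules will serve only as the positive control, since a bright cutoff would miss the Foxl2-rich, Pax8-low supporting-like cells. That population expands in Znrf3 mutants and apparently extends into the poles. A fall in our existing count could therefore reflect fewer supporting-like cells with no change in granulosa differentiation.

Both poles, the centre and the mesonephric border will be recorded separately. For each embryo, the outcome will be 100 × Foxl2-positive cells lacking Sox9 and Pax8 / gonadal somatic cells. We will refit the model using all Foxl2-positive, Sox9-negative cells, and analyse Foxl2/Pax8 cells as their own outcome.

Agreement between fits will not prove identity. The stain has not been validated, and without a clean distinguishing marker, precursors and weakly stained supporting-like cells may enter both counts. Any claim about granulosa fate will await single-cell RNA sequencing of individual gonads, with these three populations counted separately against XX and XY controls of matching stage and strain.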